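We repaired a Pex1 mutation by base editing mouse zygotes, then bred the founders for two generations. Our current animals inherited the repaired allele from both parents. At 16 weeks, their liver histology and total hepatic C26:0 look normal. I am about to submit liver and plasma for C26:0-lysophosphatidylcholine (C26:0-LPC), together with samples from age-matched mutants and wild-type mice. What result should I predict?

Predict wild-type C26:0-LPC in both samples. This marker can stay high for months when correction is confined to the liver of an affected animal, because its supply and turnover differ from those of total hepatic C26:0. Your mice inherited the repair, so every tissue has always had working peroxisomes and no abnormal pool ever formed. Use the marker as an ordinary measure of rescue. Calculate (mutant − repaired) / (mutant − wild type) with a confidence interval, and expect a value near one. If it stays elevated, recheck genotypes and sample identity.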